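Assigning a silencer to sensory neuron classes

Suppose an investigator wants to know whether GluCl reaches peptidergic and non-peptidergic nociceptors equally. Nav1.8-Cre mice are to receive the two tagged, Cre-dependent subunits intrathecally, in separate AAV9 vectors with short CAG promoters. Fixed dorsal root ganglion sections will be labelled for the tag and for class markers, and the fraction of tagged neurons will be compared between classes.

Any such comparison depends on recognising tagged neurons reliably. Here the channels function, yet their tags immunostain weakly, so an arbitrary cutoff can distort both fractions. Whether protein is scarce or poorly detected remains unresolved.

First compare per-neuron staining with identically imaged uninjected tissue, reserving RNase-free sections. Retain antibodies if a distinct positive population appears. The alternative, RNAscope with an eGFP probe, is countable without being demonstrably more accurate. When populations overlap, use it, calling neurons positive above the negative-probe mean plus two standard deviations, and score injected Cre-negative mice for leak before comparing classes.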